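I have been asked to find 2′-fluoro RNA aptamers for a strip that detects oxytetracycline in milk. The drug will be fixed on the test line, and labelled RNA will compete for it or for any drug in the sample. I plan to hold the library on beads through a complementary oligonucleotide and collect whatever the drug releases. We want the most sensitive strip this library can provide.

My selection demands docking, but the strip doesn't. In one doxycycline library screened in yeast, Capture-SELEX gives far more switches than column SELEX yet misses a rare, strong one, probably because it docks poorly. Modified RNA may behave differently, so I'll check. I'll load equal labelled amounts of a known aptamer with our docking sequence folded inside it and a reliable docker onto separate bead portions. If the first loads much worse, I'll also try an immobilised-drug column and test late clones individually, however unpromising their pools. Otherwise, I'll stay with capture.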